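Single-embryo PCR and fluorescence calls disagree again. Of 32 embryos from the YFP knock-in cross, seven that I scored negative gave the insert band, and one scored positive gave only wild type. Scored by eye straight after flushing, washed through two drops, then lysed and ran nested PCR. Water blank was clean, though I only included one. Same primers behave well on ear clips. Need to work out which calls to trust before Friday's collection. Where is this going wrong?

Most of the trouble is probably in the fluorescence scoring, so provisionally trust the insert bands over the dark calls. One clean blank isn't enough to clear a nested PCR, though. These are the causes I would consider, likeliest first.

1. The seven dark embryos were carriers that weren't visibly yellow yet. Early expression can be weak or late, especially from a paternal allele, and eyes miss dim YFP. Even with its own PGK promoter, a knock-in can stay dim until the embryo strongly transcribes the host gene, so look up that stage as a rough guide to whether you are scoring too early. Use a camera at fixed exposure beside stage-matched wild types, and rescore after culture to expanded blastocyst.

2. Some insert bands came from contamination. Nested PCR picks up stray amplicon, attached sperm or cells from a carrier mother. Remove the zona with acid Tyrode's, wash through four or five drops with a fresh pipette per embryo, and open first-round tubes away from the setup area.

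3. The single yellow embryo suffered allele dropout. This is common with so few template copies, which ear clips don't test. Lyse thoroughly with proteinase K, heat-inactivate it, and use short amplicons with separate second-round reactions for each allele. Autofluorescence could also explain it, as could maternal YFP if the mother is a carrier.

Before Friday, repeat the PCR on any remaining lysate from those eight, with fresh reagents and several blanks. Also compare your totals with the expected 16 carriers for one heterozygous parent, or 24 for an intercross. A shortage of yellow embryos favours missed fluorescence, whereas excess PCR positives suggest contamination, although 32 embryos give only a hint.

On Friday, photograph embryos at flushing, culture them in numbered drops, and image again as expanded blastocysts before lysis. Include a few known wild-type embryos, a final-wash blank for every eight samples, and carrier DNA diluted to about 50 pg. Dark embryos that turn yellow confirm early scoring as the problem, while insert bands in negative controls mean contamination. If they stay dark and the controls are clean, go with the repeatable PCR result.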